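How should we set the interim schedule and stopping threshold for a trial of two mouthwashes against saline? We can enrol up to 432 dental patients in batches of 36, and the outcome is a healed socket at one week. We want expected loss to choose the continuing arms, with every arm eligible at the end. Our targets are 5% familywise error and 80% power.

Start from the fact that your design can stop learning about an option while still relying on what it learned. When an impressive early result is itself the reason for looking elsewhere, nothing later exposes it as chance.

A mouthwash with a lucky start, or saline with an unlucky one, could be shelved in this way, leading you to recommend a rinse that adds nothing. This is probably why expected-loss dropping can raise familywise error above target even with a fixed total and the same final decision. The remedy is a larger first stage, chosen before the threshold.

First simulate all 432 patients in one stage. You need adequate power and error comfortably below 5%, or else a revised size or margin. Next add dropping, without early stopping, and lengthen the first stage by 36 at a time until null error meets 5%. Check power, saving each stage's expected gain and best decision under both scenarios.

Now replay those trials over a grid of thresholds, stopping whenever the gain is no greater than the threshold. Keep the largest value that meets both targets, and validate it on new simulations.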